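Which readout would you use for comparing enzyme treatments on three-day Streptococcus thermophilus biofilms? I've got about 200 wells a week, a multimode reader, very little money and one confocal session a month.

I'd use crystal violet for all 200 wells and save the confocal for explaining the best results. It costs almost nothing and estimates how much material remains attached, which is usually what you want from an enzyme comparison.

After treatment, wash twice gently with saline, dry at 60 °C for 30 to 60 minutes, and stain with 0.1% crystal violet for 15 minutes. Rinse three times, dry, elute in 200 µL of 30% acetic acid and read at 590 nm, diluting anything above about 2. Use four to six wells per condition on three separate days, with stained medium blanks and a matching buffer control for each enzyme on every plate. Report percentage change in staining against that control, treating each day as one replicate. Proteases can sometimes raise staining, possibly by loosening a film without detaching it, so check any increase by counts or confocal before calling it growth.

Check attachment first, because many S. thermophilus strains stick poorly to polystyrene. Try tissue-culture-treated plates and M17 with lactose, changed gently each day, aiming for untreated readings above about 0.5. If you grow in milk, deposited protein will stain too and flatter any protease. In that case, or if your question concerns dairy equipment, colony counts from stainless steel coupons are better, though you'll manage fewer samples.

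Crystal violet can't distinguish live cells from dead, so add counts for your best two or three treatments, vortexing consistently to break up chains. Resazurin on a parallel plate is a cheap alternative using fluorescence at 560 nm excitation and 590 nm emission, but rinse first and keep it buffered, since acid distorts the signal.

For the monthly confocal session, grow the control and top treatments on glass-bottomed dishes, stain with SYTO 9, and take about five stacks per sample at preset positions with identical settings. That shows whether an enzyme thins the film evenly or removes patches.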